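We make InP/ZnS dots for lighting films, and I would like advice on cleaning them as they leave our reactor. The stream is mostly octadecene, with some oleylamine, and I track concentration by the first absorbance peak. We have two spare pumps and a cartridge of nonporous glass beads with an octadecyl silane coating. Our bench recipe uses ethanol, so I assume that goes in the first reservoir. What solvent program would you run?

Put methanol first. It leaves the octadecene undissolved, so the oil clings to the beads with your dots inside. Ethanol would produce poorly retained flocs.

This is untested for InP/ZnS, so confirm that beads shaken with crude and methanol acquire a fluorescent coating. Then prime the cartridge with methanol and pump crude and methanol in together. Taking VE as the volume needed to elute 99.5% of a dye injection, program about 2 VE of methanol, about 0.5 VE of ethanol for stronger extraction, and finally hexane for collection. Trim the ethanol step if dots emerge.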